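Surveys of fungus-farming ants are meant to establish which species carry certain bacteria on their body surface. I read that extracts of whole ants also contain nearly identical gut bacteria, so surface plates and guts must be sequenced separately. Grinding adjoining compartments together lets one take credit for the other's contents.

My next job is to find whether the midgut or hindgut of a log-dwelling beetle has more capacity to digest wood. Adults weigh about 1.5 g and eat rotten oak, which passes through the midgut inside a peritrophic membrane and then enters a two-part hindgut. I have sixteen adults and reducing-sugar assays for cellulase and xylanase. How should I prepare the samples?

My question also concerns one compartment, the space holding the wood. That corresponds to the ant's surface, and the gut wall to its unwanted interior. Grinding whole segments would probably flatter the midgut. In one wood-feeding beetle, roughly four-fifths of midgut activity stays with the tissue, probably out of the wood's reach.

So I will assay contents and wall separately. I'll slit each segment, peritrophic membrane included, in 100 µL of cold buffer at its luminal pH, and rinse without scraping. Fluid and particles go in one tube and wall in another, before any sonication. After spinning, I'll extract the pellets with mild detergent and add that activity to the supernatant's. Then I'll compare luminal totals per gram of beetle, summing both hindgut parts.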